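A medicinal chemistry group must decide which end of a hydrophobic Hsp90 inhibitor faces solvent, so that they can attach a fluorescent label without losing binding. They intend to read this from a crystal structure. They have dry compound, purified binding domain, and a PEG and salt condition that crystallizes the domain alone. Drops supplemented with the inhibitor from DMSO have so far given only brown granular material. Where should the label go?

Placing the label requires a bound pose, which requires dissolved inhibitor. Adding 0.2 µl of 10 mM stock to 2 µl leaves 10 × 0.2/2.2, or 0.9 mM, compound in only 9% DMSO. It can therefore precipitate and block crystallization. Lowering the dose risks occupancy, so the solvent should change first.

Keep those volumes, but prepare the 10 mM stock in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0. This mixture is little tested, so compare it with DMSO, including protein-free and ligand-free drops. Choose the attachment point once an omit map shows the inhibitor.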